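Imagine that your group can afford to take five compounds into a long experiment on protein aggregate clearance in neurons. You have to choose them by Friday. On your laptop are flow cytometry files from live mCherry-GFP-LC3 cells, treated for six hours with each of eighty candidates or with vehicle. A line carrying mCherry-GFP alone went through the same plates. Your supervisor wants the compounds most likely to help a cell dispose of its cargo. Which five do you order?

Your shortlist depends on measuring destruction. GFP/mCherry can bury the best candidates, because active lysosomes may remove red almost as quickly as they quench green. So keep the colours apart. Divide each by its same-plate vehicle value, divide that by the matching fold change in the line without LC3, and subtract the result from one. Green now scores autolysosome formation, and red scores degradation. Choose compounds that beat vehicle noise on both. Laboratories disagree on how far red falls, so before ordering, check that your cells lose it and that bafilomycin largely prevents both losses.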